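Two measurements with the same weakness can agree and both be wrong. On a Western blot, where antibodies pick out proteins separated by size, products from different suppliers may all highlight the wrong band. They probably recognise overlapping parts of their target, and so stick to the same impostor. Confirmation counts only insofar as it could have failed differently.

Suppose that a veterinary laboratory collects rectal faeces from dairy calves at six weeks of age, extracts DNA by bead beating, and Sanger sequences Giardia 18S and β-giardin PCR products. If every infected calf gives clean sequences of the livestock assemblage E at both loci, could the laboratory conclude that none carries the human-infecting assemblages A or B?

Here too, confidence rests on tests with a common step, whose errors may coincide. The two PCRs correspond to the antibodies, and primer recognition to antibody binding. But whereas the antibodies report something false, these assays may omit something true. E is present, yet other assemblages could go uncounted.

In cats and dogs, both assays often miss B, probably because they amplify some assemblages more readily than others. In calves that is a suspicion, which known mixtures of E with A or B would test.

Clean, concordant sequences therefore cannot exclude a zoonotic co-infection. The laboratory should add glutamate dehydrogenase, a locus that can expose overlooked B, and check the whole panel on those mixtures. A reliable A or B at any locus counts. Until assays able to reveal both have worked on a calf's sample, its result is "E present, zoonotic status undetermined".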